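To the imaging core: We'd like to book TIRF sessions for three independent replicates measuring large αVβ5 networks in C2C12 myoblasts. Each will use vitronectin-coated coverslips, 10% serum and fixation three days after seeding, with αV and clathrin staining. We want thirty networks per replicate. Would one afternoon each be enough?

Your booking assumes that supplying a ligand makes the finished structure plentiful by harvest. Receptor binding and large-scale assembly can run on very different schedules, and extra microscope time cannot find what hasn't formed. Large networks take about ten days on vitronectin, so you could spend all three afternoons searching.

Please switch to a very thin coat of fibrillar collagen I, neutralized on ice and polymerized for 30 minutes at 37 °C in 5% CO₂. It gives networks within one to three days, by an unknown mechanism. That advantage is supported only by representative images, so bring us both coatings fixed at 24, 48 and 72 hours. We'll size the booking from the fraction of cells with networks. Add stonin1 so that we can segment them together with αV. They are largely free of clathrin, which we'll measure separately within each outline.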